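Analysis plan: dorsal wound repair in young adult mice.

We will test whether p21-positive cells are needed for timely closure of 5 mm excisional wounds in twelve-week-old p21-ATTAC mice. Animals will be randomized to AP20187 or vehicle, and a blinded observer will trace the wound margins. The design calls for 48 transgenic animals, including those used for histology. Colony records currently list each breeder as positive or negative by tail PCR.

A closure curve can reveal the role of these cells only if they die while they are needed. One transgene copy probably supplies too little caspase after a single dose. The need also comes early, since wound edges translate stored p21 mRNA within about 1.5–3 hours. Using any positive mouse, or waiting for senescence, therefore risks a false negative.

1. We will determine breeder zygosity by genomic qPCR. ΔCt is transgene Ct minus reference gene Ct, and ΔΔCt is that value minus the ΔCt of a known heterozygote. A relative dosage, 2^(−ΔΔCt), near two identifies a homozygote.

2. Both arms will use homozygotes. Obtaining 48 requires about 192 pups from heterozygous pairs, 96 from homozygote-by-heterozygote pairs, or 48 from homozygous pairs. Crosses to wild type yield none.

3. Mice will receive one 2 mg/kg dose of AP20187, or vehicle, shortly before wounding. A separate cohort dosed on day 3 will test timing, and drug-treated wild types will control for effects unrelated to the transgene.

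4. We will photograph wounds daily and divide each area by its day 0 value. The primary comparison will cover days 1–3, supported by epidermal tongue length in early sections.

5. Depletion will be assessed at 24 hours by p21 protein staining, because even unwounded skin contains the mRNA. Dermis and epidermis will be counted separately, since keratinocytes may survive. Effects will be attributed only to depleted populations.

6. For independent confirmation, we will compare the p21 inhibitor UC2288 at 10 mg/kg on days 0–2 versus days 3–5.

Any null result in heterozygotes without verified depletion will be classed as inconclusive and repeated with the same regimen in both genotypes. Support for the dosage effect is limited to one line, and other laboratories report mixed results, so measured depletion will govern interpretation. Conclusions will not extend to chronic wounds, aged skin or p16-positive cells.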